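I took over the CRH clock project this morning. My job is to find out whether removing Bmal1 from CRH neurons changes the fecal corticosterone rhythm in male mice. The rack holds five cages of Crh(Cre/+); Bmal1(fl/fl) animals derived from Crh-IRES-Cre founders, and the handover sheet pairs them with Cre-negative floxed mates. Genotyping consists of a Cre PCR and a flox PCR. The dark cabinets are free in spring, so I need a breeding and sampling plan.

Those pairings can never give a pup two Cre copies. With one, BMAL1 can persist in paraventricular CRH neurons, presumably through incomplete recombination, and I could mistake a normal rhythm for proof that their clock is unnecessary.

I will intercross the Cre carriers instead. A quarter of the pups should be Crh(Cre/Cre); Bmal1(fl/fl), my knockouts, and the rest are controls. I must add a wild-type Crh PCR to tell one copy from two. To catch effects of the insertion itself, I will raise Crh(Cre/Cre); Bmal1(+/+) mice and reconsider homozygosity if they are abnormal.

Support for this is thin and varies among labs, so staining comes before expansion. I will give intraventricular colchicine 24 hours before perfusion and co-stain CRH and BMAL1 at both dosages. Knockouts should lose BMAL1 in CRH neurons while retaining it in neighboring cells and the suprachiasmatic nucleus.

After a week of habituation and one dark day, I will collect four-hour bins for three days in darkness, watching for roughly halved amplitude and scattered peaks.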